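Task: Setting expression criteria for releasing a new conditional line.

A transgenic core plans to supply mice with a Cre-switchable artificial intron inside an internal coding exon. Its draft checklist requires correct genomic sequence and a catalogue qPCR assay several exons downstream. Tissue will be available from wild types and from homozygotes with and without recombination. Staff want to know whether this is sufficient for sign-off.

Limitation: The catalogue assay is the conventional test, but it also detects messages in which the cassette's donor has joined the next native exon, losing the host exon's downstream portion. An affected allele can do this in a minority of transcripts before Cre and almost every one afterwards.

Possible causes: The inserted donor may beat the native donor, or the downstream portion may be poorly recognised through the cassette's branch point and acceptor, with very long neighbouring introns perhaps contributing.

Test: Outcomes vary among laboratories, so examine every line. In all three groups, quantify the junction between that portion and the next exon alongside the catalogue assay, reporting 100 × 2^(−ΔΔCt) percent of wild type. Amplify from the preceding exon to at least two later exons and sequence all bands.

Action: Prefer designs where skipping would cause a frameshift and early stop. Release a line without qualification when splicing and the local junction are normal before Cre and only retention follows. Otherwise, request protein evidence, and specify both wild-type and Cre-negative controls if skipping precedes Cre.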